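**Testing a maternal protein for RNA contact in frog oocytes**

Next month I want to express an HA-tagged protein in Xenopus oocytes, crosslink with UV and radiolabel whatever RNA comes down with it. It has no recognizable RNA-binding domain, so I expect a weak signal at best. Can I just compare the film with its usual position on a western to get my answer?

**Best answer:** Probe the actual radioactive membrane for HA and evaluate every band it reveals, however faint. For each, you want label level with it or slightly higher, and none in oocytes lacking the tag or the UV treatment.

Going by the usual position could make you discard real signal as contamination. The yeast cyclophilin Cyp4 carries its label on a minor upper form and leaves its main band blank. Take that as a possibility to check, since it's a single protein with no numbers behind the gels.

Be especially careful with lower bands, because fragments formed in an extract can take most of the label. Put some oocytes directly into denaturant, and run them beside normal extract sampled over time. A band that strengthens probably arose during handling, though your protein could still bind RNA.

Film intensity also depends on how well the RNA gets labeled, so don't declare a blank main form a nonbinder. If a minor form passes the controls and appears in directly denatured oocytes, call it a candidate RNA-binding subpopulation and identify it next.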